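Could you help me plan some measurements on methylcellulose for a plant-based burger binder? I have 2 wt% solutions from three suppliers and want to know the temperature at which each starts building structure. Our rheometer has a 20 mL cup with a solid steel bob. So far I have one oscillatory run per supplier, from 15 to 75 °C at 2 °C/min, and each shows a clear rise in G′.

Most people would take each upturn and subtract a little for sample lag. That could worsen the error, because fast ramps can already read low, possibly because the sensor warms after the liquid. This does not happen in every lab, so test your fixture. Run fresh, chilled portions at 0.2, 0.5, 1 and 2 °C/min, and check the offset with an immersed thermocouple. Compare suppliers only where further slowing leaves their onsets unchanged. Treat the rise as a possible pre-gel state until isothermal sweeps show where tan δ becomes frequency independent.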